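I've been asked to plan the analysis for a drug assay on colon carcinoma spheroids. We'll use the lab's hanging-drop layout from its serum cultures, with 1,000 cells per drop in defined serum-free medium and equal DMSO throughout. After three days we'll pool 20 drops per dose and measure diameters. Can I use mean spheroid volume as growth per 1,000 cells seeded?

Solvent effects would be the standard objection, but DMSO is matched across doses. What I haven't justified is equating one measured object with one seeded compartment. That equivalence comes from another medium, and cells needn't assemble the same way when their surroundings change.

If our drops hold several spheroids each, mean volume will understate the tissue per drop. A drug that merely increased their number would seem to inhibit growth. I have grounds to check: mouse embryonic stem cells typically make several unequal aggregates in serum-free N2B27 drops, despite making one in drops with serum and LIF or in round-bottomed N2B27 wells. With the cause unknown, I can't say whether carcinoma cells will follow suit.

Before fixing the analysis, I'll photograph about ten intact drops each for vehicle and top dose. If all hold one spheroid, the calculation stands. Otherwise I'll record counts, all sizes and summed volume per drop, or pilot non-adherent, round-bottomed wells and confirm one spheroid in each.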